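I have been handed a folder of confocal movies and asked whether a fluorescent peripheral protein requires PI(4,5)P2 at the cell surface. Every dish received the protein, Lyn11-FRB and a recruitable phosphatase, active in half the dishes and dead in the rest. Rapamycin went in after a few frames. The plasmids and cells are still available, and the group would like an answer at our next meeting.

A quick analysis could call this protein lipid independent when much of it had left the membrane before recording began. Lyn11-FRB can lower localization by itself. It is in all these dishes, so active versus dead cannot expose that, and setting each starting value to 100% would bury it. Whatever remains might also be the most tightly bound fraction.

My first need is therefore a dish without the anchor. I will image protein alone, protein with anchor and the whole system, all untreated, plus free EGFP separately. Expression, total DNA and time since transfection must match. Lipid reporters get their own wells, since they can displace the protein too.

For each cell I will take mean membrane intensity M and mean cytosolic intensity C, then compute L = 100 × M/(M + C). I will compare these values directly and look at any structures the protein normally builds on the membrane.

Next I need to know how much release was even visible. Total release leaves a normalized signal of 100 × L(EGFP)/L(baseline). Supposing a floor of 15, a baseline of 45 could fall to a third, whereas a baseline of 20 could only fall to three quarters.

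If the anchor changes nothing and L sits well above the floor, the movies fairly test retention over minutes. If L drops, I will try less anchor or a different tether, accepting the fix only if localization returns and rapamycin still releases the reporter.

Any weak or absent response also needs an anchor-free check. I will co-express constitutively active 5-phosphatase IV for roughly 14 hours, with inactive enzyme and protein alone for comparison. A PI(4,5)P2 reporter must leave and a phosphatidylserine reporter must stay. Protein loss confined to the active enzyme would support dependence through recruitment, assembly or something indirect. Direct binding would need PI(4,5)P2 vesicles, with and without phosphatidylserine.

The evidence for anchor interference is thin, and even finding it would not prove that it flattened the curves. Oligomerization or membrane insertion could do that too.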